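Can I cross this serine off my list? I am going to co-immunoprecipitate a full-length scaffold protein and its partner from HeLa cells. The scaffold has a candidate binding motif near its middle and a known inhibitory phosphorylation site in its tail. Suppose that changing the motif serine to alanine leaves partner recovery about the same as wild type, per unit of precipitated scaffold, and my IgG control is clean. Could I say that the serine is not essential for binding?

In cells, an alanine substitution can abolish binding indirectly by increasing phosphorylation at a distant inhibitory site. That is why a mutant that loses binding needs retesting with such a site made unphosphorylatable before anyone calls the residue essential.

Your mutant, though, would still bind well. Whatever is happening at the tail, the complex would be forming without the motif serine, and a double mutant could not overturn that. If you get the result you describe, report that the serine is not essential for binding and cross it off.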